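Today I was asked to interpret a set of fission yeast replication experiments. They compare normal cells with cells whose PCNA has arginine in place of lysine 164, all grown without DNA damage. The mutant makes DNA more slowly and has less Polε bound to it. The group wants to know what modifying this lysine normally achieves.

Swapping the residue probably leaves a partly faulty protein. Removing Rad18 should barely affect bulk synthesis, and removing Rad18 or Pli1 should spare Polε binding, so I won't attribute either defect to modification. Since findings conflict, I'll verify both deletions myself and build rad18Δ K164R. To blame lost ubiquitin, I need a phenotype common to rad18Δ and K164R that does not worsen when they are combined. My working strain will be rad18Δ, where I'll look for subtler trouble: lagging late regions, reduced PCNA on chromatin and extra single-stranded gaps.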